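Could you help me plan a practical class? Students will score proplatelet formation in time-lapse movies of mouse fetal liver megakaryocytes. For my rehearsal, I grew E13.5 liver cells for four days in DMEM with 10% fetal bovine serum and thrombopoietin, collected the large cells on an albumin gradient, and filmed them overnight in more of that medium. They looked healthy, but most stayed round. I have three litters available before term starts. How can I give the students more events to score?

The most useful change is to leave serum out of the filming medium. Megakaryocytes need repeated endomitotic cycles to mature, but they extend proplatelets almost exclusively in G1. Removing serum appears to hold mature cells in that phase, so more extend within 24 hours than in growth medium.

1. Keep growing the cells for three to four days in DMEM with 10% serum and 50 ng/mL thrombopoietin. Starving them sooner could limit their ploidy.
2. Run your albumin gradient and wash the enriched cells gently without serum.
3. Resuspend them immediately in warm, serum-free DMEM. The value of thrombopoietin at this stage is unsettled, so match its concentration in any wells you compare.
4. Plate part of each litter's preparation in complete medium too. The supporting evidence comes from one laboratory and results elsewhere are mixed, so let your three preparations show whether you gain anything.
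5. Take images every hour for 24 hours, and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
6. Record viability and absolute counts. If round cells die, the percentage rises without giving your students any extra events. Stain a well for tubulin to confirm that the beaded extensions are proplatelets.
7. Fix spare wells to look for stronger cyclin D1 staining at three hours and more cells with clustered, pericentrin-positive centrosomes at four hours. Ki67 positivity may rise, which does not mean the switch failed.

Show the class the serum movies as well, because starved cells make smaller, more numerous tips. If you use adult marrow another year, add 100 U/mL hirudin during maturation. Marrow cells usually need it in serum, but they respond to starvation without it.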